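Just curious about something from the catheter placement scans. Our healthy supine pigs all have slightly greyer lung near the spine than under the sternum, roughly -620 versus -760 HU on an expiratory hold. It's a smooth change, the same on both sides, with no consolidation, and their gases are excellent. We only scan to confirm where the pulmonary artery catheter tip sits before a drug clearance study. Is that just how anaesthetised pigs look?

Yes, that is how healthy anaesthetised pigs look when supine. Both values sit within the usual range for normally aerated lung, about -900 to -500 HU, and correspond to roughly 62% gas near the spine and 76% under the sternum.

The gradient has three ordinary contributors:

1. The weight of the lung and heart leaves the lower alveoli less expanded.
2. The dependent lung holds more blood.
3. Anaesthesia lowers resting lung volume and lets the abdomen press on the dorsal diaphragm, which shows most on an expiratory hold.

With a smooth, symmetrical change and excellent gases, there is nothing to correct and no reason to expect it to affect your clearance study. Confirm the catheter tip and carry on with your usual ventilation.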